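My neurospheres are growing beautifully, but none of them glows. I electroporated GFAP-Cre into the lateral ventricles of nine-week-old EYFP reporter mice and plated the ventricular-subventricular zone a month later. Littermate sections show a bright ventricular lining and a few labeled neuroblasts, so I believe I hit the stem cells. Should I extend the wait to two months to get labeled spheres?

Waiting two months is unlikely to help. In adults, this route labels mostly ependymal-layer cells and essentially bypasses the sphere-forming lineage, despite the GFAP promoter. The labeled population makes a few neurons in vivo, which explains your neuroblasts, but in culture it produces only temporary clusters of 5-10 cells.

Give tamoxifen to about three GFAP-CreERT2 reporter mice instead, accepting that deeper astrocytes will be labeled as well. Choose a sphere size cutoff in advance, count only fluorescent spheres above it, and passage them to verify that they renew themselves.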